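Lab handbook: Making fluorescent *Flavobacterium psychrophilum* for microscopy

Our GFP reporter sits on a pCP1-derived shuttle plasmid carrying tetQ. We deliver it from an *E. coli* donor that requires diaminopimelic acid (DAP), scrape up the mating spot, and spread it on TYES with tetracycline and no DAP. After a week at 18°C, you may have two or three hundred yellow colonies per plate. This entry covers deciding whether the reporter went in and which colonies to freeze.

1. **Treat those colonies as false positives until verified.** Recipients lacking any plasmid can form hundreds of colonies on tetracycline-TYES by days 6–7. Leaving out DAP removes only the donor.
2. **Change the marker and mate again.** Replace the tetQ coding sequence with aac(6′)-aph(2″), retain the expression signals, and select on 10 µg/mL gentamicin. Cleaner selection matters more than any mating adjustment.
3. **Mate the plasmid-free donor alongside.** Match cell numbers, agar batch and incubation, because this plate shows what grows without transfer. Gentamicin's advantage rests on limited evidence, so this also tests it in our strain.
4. **Inspect both matings daily.** Expect transconjugants in 3–5 days, and pick while the control is empty. Similar counts on both mean the selection tells you nothing.
5. **Restreak beside the parent and extract the plasmid before freezing.** PCR from the original plate can amplify leftover donor DNA.
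6. **Retain tetQ only if it passes these checks.** Titrate tetracycline against the control at full plating density and incubation time, since the background emerges late.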